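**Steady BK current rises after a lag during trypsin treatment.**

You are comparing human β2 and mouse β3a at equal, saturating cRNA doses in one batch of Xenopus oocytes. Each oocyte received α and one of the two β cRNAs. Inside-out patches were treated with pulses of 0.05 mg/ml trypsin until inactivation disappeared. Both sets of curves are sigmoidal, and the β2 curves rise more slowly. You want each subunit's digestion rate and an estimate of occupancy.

A hasty analysis gets channel composition wrong when it takes injected proportions at face value for β2 and β3a sharing an oocyte. There, β2 wins the competition by roughly fourfold or more, so you need excess β3a and a fitted conversion factor. Here, each oocyte contains only one of these subunits. They cannot compete, and the ordinary analysis applies without a ratio series or correction.

Divide each patch's steady current by its value after complete digestion, and plot this fraction against cumulative trypsin exposure. Fit f = [1 − exp(−t/τ)]^n separately for each subunit, leaving τ and n free. Confirm that the current reached a plateau, since an early endpoint distorts both estimates.

The lag is normal. One intact inactivation domain can still inactivate a channel, so all must be removed before it contributes fully to steady current. An exponent near four supports full occupancy. Expect β2 to digest about sevenfold more slowly than β3a, and report 1/τ as the digestion rate for each.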